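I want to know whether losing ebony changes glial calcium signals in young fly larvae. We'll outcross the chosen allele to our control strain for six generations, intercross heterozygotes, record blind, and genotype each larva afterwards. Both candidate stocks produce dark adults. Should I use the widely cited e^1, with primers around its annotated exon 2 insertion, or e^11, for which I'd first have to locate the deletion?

Genetic background is the first objection most reviewers would make, and six generations of outcrossing largely answers it. I'm more concerned that the convenient option takes a lesion's position from the record without looking at the stock. The expected phenotype shows that something is mutated, but can't vouch for the annotation. When the two part company, a perfectly clean PCR can call a mutant normal.

In your experiment, that would probably put every recording in the wild-type group, wrongly so for about three quarters, and you'd find out only after the imaging.

The annotated e^1 insertion can disappoint in just this way, with homozygotes giving wild-type-sized products across the site. The reason is unknown, and labs have had mixed results. Check your own dark e^1 adults before relying on it, and reject the assay if that band appears.

I'd choose e^11, which has an independently confirmed deletion of about 500 bp. Compare overlapping amplicons from homozygous mutant and wild-type adults, sequence the shortened product, and place primers beyond both breakpoints. Aim for 900 bp in wild type and about 400 bp in mutants. Make sure that single heterozygous larvae give both, since the small product can take over. If you want to verify loss of the gene product, use a western blot, because e^11 has no detectable Ebony protein even though its mRNA is elevated.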